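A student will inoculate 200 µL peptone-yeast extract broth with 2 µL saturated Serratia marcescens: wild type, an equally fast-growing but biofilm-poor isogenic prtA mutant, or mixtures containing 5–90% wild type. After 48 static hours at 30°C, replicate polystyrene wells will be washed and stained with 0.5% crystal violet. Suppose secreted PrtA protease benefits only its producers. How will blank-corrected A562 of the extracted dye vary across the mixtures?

If PrtA benefits only its producers, each strain should contribute biofilm according to its own abundance, with mutant cells remaining poor contributors whatever their neighbours secrete.

The main thing to consider is whether wild type could take over and make a small starting share look like rescue. A 1:100 inoculum allows only about seven doublings, and both strains draw on the same nutrients at the same rate. Going from 5% to even half of the population would require a nineteenfold advantage in growth or survival, which nothing here suggests. Wild type will be enriched on the wall because it forms better biofilm, but that is already part of its expected contribution. It cannot keep expanding to the pure wild-type yield once the mutant has consumed most of the broth.

You should therefore expect blank-corrected A562 to rise roughly linearly with the wild-type fraction. If M and W are the pure mutant and wild-type readings, a fraction f should give about M + f(W − M). The 5% mixture will be barely distinguishable from the mutant, 50% will lie about midway, and 90% will be just below wild type. Near-wild-type staining at low fractions would instead suggest a shared benefit.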